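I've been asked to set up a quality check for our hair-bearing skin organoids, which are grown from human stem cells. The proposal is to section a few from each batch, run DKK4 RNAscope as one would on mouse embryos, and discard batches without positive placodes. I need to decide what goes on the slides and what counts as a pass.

First I'll put EDAR on the slides to identify placodes independently. In uncultured human fetal skin, placodes stain for EDAR and give essentially no DKK4 signal, although RT-PCR picks up the transcript. Whether organoids behave likewise is unsettled, so the proposed rule could discard good batches.

I'll begin by co-staining promptly fixed organoids for both genes, with a negative control probe, and checking that EDAR coincides with epithelial thickenings.

A DKK4 blank also needs evidence that the probe works. My starting conditions come from week 12 scalp: about 20 hours on filters at 37°C, in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Matching organoid pieces get vehicle. If stimulated pieces stain and untreated placodes don't, I'll record DKK4 as below detection in our organoids.

Should untreated organoids stain, that would describe only this cultured system. Claims about native skin need uncultured tissue.

Once I've confirmed its localization, batches will pass on EDAR-positive placodes, and none will fail on DKK4 alone.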